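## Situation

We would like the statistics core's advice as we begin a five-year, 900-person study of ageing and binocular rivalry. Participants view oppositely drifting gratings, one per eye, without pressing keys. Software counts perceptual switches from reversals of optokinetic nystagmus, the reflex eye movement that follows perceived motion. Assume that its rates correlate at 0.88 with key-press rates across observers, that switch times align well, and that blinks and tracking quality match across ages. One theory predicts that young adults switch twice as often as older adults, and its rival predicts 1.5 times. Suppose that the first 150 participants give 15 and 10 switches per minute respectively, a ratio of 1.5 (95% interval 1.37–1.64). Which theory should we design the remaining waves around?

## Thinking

Taken at face value, the interval contains 1.5 and comfortably excludes 2. It describes a ratio of software counts, however, while the theories concern perceptual switches. The question is whether a true twofold difference could produce counts of 15 and 10.

Missing the same fraction of switches in both groups would leave the ratio unchanged, so that cannot explain it. Poorer recordings in older people are also an unlikely explanation, because blinks and tracking quality match. False detections behave differently. Eye velocity can briefly reverse, or appear to, without a change in perception, and a background of such events pulls a ratio towards one even when it is identical across ages. True rates of 10 and 5, each with five false counts per minute, give exactly 15 and 10.

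The validation might seem to exclude so large a background, but adding a constant to everyone's rate leaves a correlation of 0.88 untouched. Good timing agreement shows that reported switches have nearby eye reversals. Unless unmatched reversals were also counted, it does not exclude an extra one every twelve seconds. Nothing stated shows that this background exists, but nothing measures it, and another 750 participants would only narrow the interval around the same possibly biased value.

Separating the explanations requires a condition in which the true count is known. Key presses alone are insufficient, since an unmatched reversal could be a real switch that went unreported. A replay can supply the count: both eyes see the same grating, which physically reverses at known, rivalry-like intervals with realistic transitions. Running the unchanged software on this in a subset of each age group would estimate false and missed detections. Negligible errors would support 1.5, whereas about five extra counts per minute would support 2. Replay may drive cleaner eye movements than rivalry does, so a low estimate would be somewhat less decisive than a high one.

It is clear that the present figures cannot settle the choice. Keep the remaining waves able to test both theories, and run the replay calibration before favouring either.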